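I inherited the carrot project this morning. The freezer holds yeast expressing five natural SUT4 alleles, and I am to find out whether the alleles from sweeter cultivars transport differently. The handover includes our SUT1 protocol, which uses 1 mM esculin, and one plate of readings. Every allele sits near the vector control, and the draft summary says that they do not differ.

Before I accept that summary, I need evidence that the plate measured transport at all. The protocol was built for a high-affinity protein. A low-affinity SUT4 could be mostly unoccupied at 1 mM, so five working alleles with different activities might all read as blank.

I will take the reference allele first and go to 8 mM esculin in 25 mM citrate at pH 5, shaking for an hour at 30 °C. That starting point comes from potato SUT4, and experience elsewhere is uneven, so anyone using it should check it. I will run 1, 2 and 4 mM too, watch for crystals, and compare fluorescence per OD600 with vector cells at each level.

If the strains separate reproducibly, I will challenge uptake with 20 mM sucrose, using glucose and sorbitol separately as controls. I want a clearly larger drop with sucrose, though so small an excess will not abolish the signal. Only then will I compare alleles. If the reference stays flat, I need radiolabelled sucrose before saying anything about activity.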